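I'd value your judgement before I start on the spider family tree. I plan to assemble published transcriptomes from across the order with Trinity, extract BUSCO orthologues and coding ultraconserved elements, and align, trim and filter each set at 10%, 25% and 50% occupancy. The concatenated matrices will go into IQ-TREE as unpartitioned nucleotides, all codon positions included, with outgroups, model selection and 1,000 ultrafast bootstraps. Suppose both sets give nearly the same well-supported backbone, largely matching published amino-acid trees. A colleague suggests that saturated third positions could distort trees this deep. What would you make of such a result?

Your colleague is right that many third positions will be saturated across spiders, and an unpartitioned model handles them imperfectly. But saturation mostly adds noise and distorts branch lengths, and modelling rate variation absorbs some of it. To change the backbone, shared base composition or long-branch attraction would have to overwhelm the slower sites. You would then expect supported conflicts with the amino-acid trees, which are blind to synonymous changes. Your result largely lacks those conflicts.

The processing has side effects too. Trimming and occupancy filtering favour conserved, well-expressed genes, and your BUSCO and UCE sets may overlap, while the published trees probably reuse some of the same transcriptomes. The agreement is therefore not fully independent. That limits the claim of replication, but it doesn't explain why nucleotides and amino acids would agree if third positions were driving the topology.

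I would accept the backbone as well supported and conclude that third positions have not materially distorted it. Go ahead as planned. For the few nodes that differ from the protein trees or shift with occupancy, rerun without third positions or with translated sequences, and use a codon-partitioned model if you later need branch lengths for dating.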